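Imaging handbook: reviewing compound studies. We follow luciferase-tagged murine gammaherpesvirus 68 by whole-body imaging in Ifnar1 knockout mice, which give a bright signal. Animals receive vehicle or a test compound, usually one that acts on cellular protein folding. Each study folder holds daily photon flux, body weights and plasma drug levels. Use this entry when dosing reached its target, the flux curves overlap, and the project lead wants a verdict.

Writing "inactive" now could discard a working drug. These mice lack the type I interferon receptor, and a host-directed compound may need that pathway even when its known target seems unrelated.

1. Prepare bone marrow macrophages from knockout and wild-type mice. This comparison matters most, because imaging knockouts alone cannot reveal the dependence.
2. Infect both under matched conditions, with vehicle or nontoxic drug concentrations, since dying cells mimic inhibition. Measure viral genomes and infectious titer.
3. Calculate log10(vehicle titer / treated titer) within each genotype, because baseline growth differs. Test the genotype-by-treatment interaction, and confirm that wild-type cells yield enough virus to show a drop.
4. Record "unresolved in vivo" if only wild-type cells respond, because the mice may have been unable to benefit. Inhibition in both supports the negative images. Inhibition in neither suggests that any activity is confined to other cell types.
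5. Confirm a genotype difference by receptor blockade, because evidence for this dependence is thin and genetic background can mislead.
6. Require efficacy in an interferon-competent system before advancing, since an inconclusive failure demonstrates no benefit.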